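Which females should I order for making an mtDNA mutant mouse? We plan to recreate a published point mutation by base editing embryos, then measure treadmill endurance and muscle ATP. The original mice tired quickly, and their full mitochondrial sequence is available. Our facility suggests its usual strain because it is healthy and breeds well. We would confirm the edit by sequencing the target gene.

**Best answer:** Choose egg donors whose mtDNA matches the original mutant's. Sequence your candidate colonies' entire mitochondrial coding regions, pick the original maternal lineage or closest match, and breed through its females. Check that match before predicting poor endurance.

Good health and a correct edit are insufficient, because an otherwise harmless variant in another mitochondrial gene can determine the phenotype. In flies, CoI T300I is heat-lethal with CoIII leucine 109 but rescued by proline. Fathers cannot supply a missing variant. Whether your allele has such a partner is unknown, so pilot it against unedited donor-lineage controls.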